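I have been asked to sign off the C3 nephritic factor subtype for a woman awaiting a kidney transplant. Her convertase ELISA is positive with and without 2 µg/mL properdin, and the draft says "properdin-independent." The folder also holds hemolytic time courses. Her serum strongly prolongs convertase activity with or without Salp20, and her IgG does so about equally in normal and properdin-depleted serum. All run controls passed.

Is there any reason to hold this back? I would hesitate if the label rested on the plate alone. Antibodies that stabilize the convertase only when properdin is out of action often keep binding at 2 µg/mL, because that is less than circulates. They pass for independent on a positive-or-negative ELISA while showing no activity in whole serum.

Her sample is strongly active in whole serum, with properdin present, so it is not that type. It also works when Salp20 blocks properdin, which excludes a dependent antibody. The IgG results place the activity in her immunoglobulin, and their magnitudes agree. A purified inhibited antibody might have managed weak stabilization in normal serum, but it would have done much better in the depleted serum.

The straightforward reading therefore stands, and I have no reason to use more of her sample. I'll make the usual check of identifiers and sign the report today: "C3 nephritic factor detected, properdin-independent. Convertase stabilization is present both with and without properdin."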